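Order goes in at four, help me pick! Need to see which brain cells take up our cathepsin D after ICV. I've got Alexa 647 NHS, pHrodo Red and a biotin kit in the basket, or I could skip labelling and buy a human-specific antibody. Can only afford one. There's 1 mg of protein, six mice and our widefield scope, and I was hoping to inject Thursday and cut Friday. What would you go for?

Get the Alexa 647 NHS, provided your scope has a Cy5 filter set. It survives fixation, stays bright in lysosomes and avoids most brain autofluorescence.

I'd cut next week, though. After ICV, a lysosomal enzyme can sit mainly around vessels for a day and take about two to show in neurons, so Friday's sections could miss them. Cathepsin D's timing may differ, so use two time points.

- Exchange 0.5 mg into PBS, since Tris and glycine consume the dye. Use about a fivefold molar excess for one to two hours at pH 7.4, as cathepsin D dislikes alkali. Aim for one to two dyes per protein.
- Remove free dye thoroughly and check activity. Make sure you have desalting columns before four.
- Give four mice 10 to 20 µg in 5 µL, one vehicle and one matched quenched dye.
- Inject Thursday. Perfuse two treated mice and the controls on Saturday (48 hours), and the other two on Sunday or Monday. Postfix 3 mm slabs for three to four hours and leave in 30% sucrose overnight. Cut once they sink.
- Cut at 10 to 15 µm for widefield, and add whichever of NeuN, Iba1 and GFAP you can borrow. Look for puncta around nuclei, remembering that dye can outlast the protein.

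The antibody is better if you lack Cy5 or your stock contains carrier protein, but it needs validating against mouse cathepsin D first. pHrodo suits live imaging because fixation removes the pH gradient, and biotin brings endogenous background.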